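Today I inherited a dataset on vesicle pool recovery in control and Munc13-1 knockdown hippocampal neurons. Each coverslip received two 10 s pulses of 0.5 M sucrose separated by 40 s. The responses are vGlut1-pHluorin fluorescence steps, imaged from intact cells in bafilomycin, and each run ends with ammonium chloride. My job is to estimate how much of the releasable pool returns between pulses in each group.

Paired sucrose pulses need extra care when the response is a current recorded through a patch pipette. There, sucrose can raise access resistance and reduce the second current regardless of refilling. These responses are fluorescence from intact cells, so there is no access resistance in the measurement, and the ordinary ratio is the right analysis.

I will select boutons, subtract background and measure the rise produced by each pulse from the baseline immediately preceding it. Bafilomycin prevents retrieved vesicles from reacidifying, so the signal accumulates and the second step sits on top of the first. Recovery is then ΔF₂/ΔF₁. I will average within coverslips and compare knockdown with control, keeping track of which culture each came from.

As usual, I will check that the boutons stay in focus during solution changes and that the ammonium chloride signal lies comfortably above both steps. I will also confirm that the fast rise levels off during each pulse, as expected if the pool empties. With those conditions met, I will report the ratio as the estimated fraction refilled at 40 s.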